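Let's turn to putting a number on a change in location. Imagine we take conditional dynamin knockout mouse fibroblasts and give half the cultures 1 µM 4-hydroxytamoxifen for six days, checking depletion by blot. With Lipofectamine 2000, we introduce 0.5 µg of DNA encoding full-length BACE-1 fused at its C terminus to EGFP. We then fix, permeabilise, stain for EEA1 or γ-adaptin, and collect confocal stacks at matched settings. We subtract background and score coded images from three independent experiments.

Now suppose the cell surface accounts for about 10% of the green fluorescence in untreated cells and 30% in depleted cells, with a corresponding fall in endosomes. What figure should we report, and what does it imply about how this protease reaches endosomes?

We are watching an overexpressed fusion protein, so we should ask whether it could shift in a way that native BACE-1 would not. Excess protein can saturate sorting machinery, and EGFP sits next to the dileucine sorting signal in the cytoplasmic tail. If either seriously impaired uptake, however, we would find the protein stranded at the surface in untreated cells. Instead, about 90% is inside, including in endosomes, where we expect the native enzyme. Both groups also receive the same construct, and a partial uptake defect would tend to raise the baseline and shrink the contrast. We can reasonably take the reporter's shift as a guide to the protease's route.

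Because we measure a fraction of each cell's fluorescence, differences in overall brightness cancel. The direction also makes sense: dynamin pinches endocytic vesicles off the plasma membrane, so without it, cargo that normally passes through the surface builds up there while endosomes lose their supply. These are steady-state pools, so they describe where the protein resides without giving us an uptake rate or the exact share using each route.

We should report a roughly threefold rise in the surface fraction of BACE-1–EGFP, from 10% to 30%, or 20 percentage points, with the spread across our three experiments. This implies that a substantial part of the protease reaches endosomes by travelling first to the cell surface and then entering through dynamin-dependent endocytosis.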